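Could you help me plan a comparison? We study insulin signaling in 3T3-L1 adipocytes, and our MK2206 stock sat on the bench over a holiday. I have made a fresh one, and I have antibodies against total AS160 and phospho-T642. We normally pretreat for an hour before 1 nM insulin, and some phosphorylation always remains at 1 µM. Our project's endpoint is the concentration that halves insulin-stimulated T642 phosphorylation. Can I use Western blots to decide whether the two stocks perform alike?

Yes, Western blots suit this job. They become unreliable for dosing when the band stands in for Glut4 translocation, since the drug can eliminate that response and leave much of the phosphorylation. That separation is not seen consistently across labs, and anyone studying trafficking should test it with surface staining and Akt2-W80A rescue. Your endpoint is T642 phosphorylation itself, so an ordinary potency comparison answers the question.

1. Prepare matching half-log dilutions of both stocks from 0.01 to 10 µM, holding DMSO constant.
2. Treat serum-starved wells from one differentiation on your usual schedule. Include vehicle wells with and without insulin.
3. Put both series on the same membrane where possible, avoid saturated bands, and divide phospho-T642 by total AS160.
4. Subtract the unstimulated value and express each result relative to the insulin response in vehicle.
5. Fit the curves with a free lower plateau and read off where each crosses 50%.

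Repeat on three independent days. If the stocks agree within a margin set beforehand from your normal assay variation, treat them as equivalent for this measurement.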